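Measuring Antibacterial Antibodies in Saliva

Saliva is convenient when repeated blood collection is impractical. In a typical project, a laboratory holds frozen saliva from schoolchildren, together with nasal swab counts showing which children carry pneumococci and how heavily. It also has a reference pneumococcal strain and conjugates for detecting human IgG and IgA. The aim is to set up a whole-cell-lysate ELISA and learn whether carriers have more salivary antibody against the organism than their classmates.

The key decision is how to grow the coating antigen. Pneumococci in the nose form aggregates and biofilms, whose proteins differ considerably from those of rapidly dividing broth cells. Broth lysate alone may make carriers resemble noncarriers, so prepare two coatings.

1. Select a strong biofilm former, because a weak one offers little advantage. Screen washed, dried 24-hour cultures with 0.1% crystal violet, rinse, dissolve the dye in acidified ethanol, and read at 595 nm.
2. Seed a 100 mm polystyrene dish at 1:100 in Todd-Hewitt broth containing 0.5% yeast extract. Leave it still for 24 hours at 37°C in 5% CO₂.
3. Remove the medium, rinse gently twice with PBS, scrape the attached cells into 1 mL PBS, and pellet them.
4. Pellet a parallel broth culture at an optical density of 0.3–0.5.
5. Incubate both pellets at 37°C until clear in the same Tris-buffered saline containing 1% Triton X-100 plus deoxycholate and SDS.
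6. Match protein by BCA assay and verify it on a stained gel. Coat separate wells overnight at 4°C with 2 µg/mL of each lysate in PBS, keeping detergent low and equal.
7. Titrate saliva to find an unsaturated dilution, expecting to dilute it far less than serum. Run every specimen on both coatings, and confirm that negative controls stay low.

Present both signals and each child's biofilm-to-broth ratio after background subtraction. Disregard ratios whose denominator is close to zero. Examine carriage density as a measure of exposure, and use an unencapsulated derivative to gauge binding due to capsule.

The evidence for a biofilm advantage is slim and is firmest for serum IgG. Its size in saliva, particularly for IgA, must come from your own paired wells. Dish biofilms also only approximate nasal growth, and they are older than the broth cultures. Even so, similar readings on broth lysate alone cannot establish that the children respond alike.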